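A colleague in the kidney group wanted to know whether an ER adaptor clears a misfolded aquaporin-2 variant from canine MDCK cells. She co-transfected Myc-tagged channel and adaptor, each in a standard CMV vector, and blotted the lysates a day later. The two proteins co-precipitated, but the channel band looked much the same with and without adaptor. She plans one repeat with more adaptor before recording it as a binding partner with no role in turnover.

Writing "no role in turnover" now could dismiss a working adaptor. A CMV-driven channel may be so plentiful that the cell's ubiquitination and extraction proteins can remove only a small share. Binding would still occur, and more adaptor would not supply the missing capacity.

Her repeat should lower the channel instead. She should put it behind a moderate promoter such as SFFV U3, verify that this really is weaker in MDCK, and test 50 to 500 ng per well in six-well plates. Adaptor and total DNA should stay fixed.

At each dose, she should divide channel signal with adaptor by signal without, then divide by the equivalent ratio for an unrelated Myc protein in the same backbone. If that value drops as expression drops, her first design concealed degradation. She should choose the lowest measurable dose on the plateau, and only afterwards vary the adaptor and run a chase.

Overload is an inference from limited HeLa work and may not apply here. A negative result becomes credible if it persists at low expression while a known sensitive substrate is degraded.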